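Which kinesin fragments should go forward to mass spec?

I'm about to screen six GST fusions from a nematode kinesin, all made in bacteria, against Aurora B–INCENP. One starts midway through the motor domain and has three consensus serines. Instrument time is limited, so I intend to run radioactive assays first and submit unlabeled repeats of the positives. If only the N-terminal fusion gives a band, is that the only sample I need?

You can't tell yet. Aurora B can miss a kinesin fragment that starts in the motor and still efficiently phosphorylate a shorter piece of it. That rests on one fragment pair, so test yours before booking the instrument.

Trim the motor fusion around its three serines, and do likewise for any other negative with consensus sites. Run each trimmed piece next to its original at matched loading. Add a known substrate, along with dead-kinase, GST-alone and no-substrate lanes. Ignore any band that appears in those last three, since the kinase labels itself.

Two blank lanes with a working known substrate make the region a lower priority, though still possible. Two positives mean you keep it and distrust the first run. A signal from the trimmed piece alone also keeps it in, but the residue you identify remains a candidate until there is evidence from native protein.

A strong N-terminal band is no reason to skip this, because the brightest sites needn't be the ones the animal depends on. Submit the N-terminal sample plus every region that labels at either length.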